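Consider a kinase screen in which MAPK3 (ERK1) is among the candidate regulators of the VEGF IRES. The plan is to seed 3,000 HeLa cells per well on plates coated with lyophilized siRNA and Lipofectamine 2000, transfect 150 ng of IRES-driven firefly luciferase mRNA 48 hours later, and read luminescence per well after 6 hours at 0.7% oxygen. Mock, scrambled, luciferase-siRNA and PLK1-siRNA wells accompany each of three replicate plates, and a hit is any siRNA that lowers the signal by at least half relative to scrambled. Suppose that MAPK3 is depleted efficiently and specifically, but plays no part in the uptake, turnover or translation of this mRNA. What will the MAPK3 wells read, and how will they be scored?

The MAPK3 wells will read about the same as the scrambled wells and will be scored as a non-hit.

Because luminescence is measured per well, an siRNA can lower it simply by reducing cell number, as the PLK1 control should. To become a false hit that way, MAPK3 depletion would have to remove roughly half the cells within 54 hours. That is unlikely in HeLa, where ERK2 remains and largely covers ERK1's role in growth and survival. With similar cell numbers and unchanged uptake, turnover and translation of the reporter, any dip should fall well short of the 50% cutoff, while the luciferase-siRNA and PLK1-siRNA wells drop sharply.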